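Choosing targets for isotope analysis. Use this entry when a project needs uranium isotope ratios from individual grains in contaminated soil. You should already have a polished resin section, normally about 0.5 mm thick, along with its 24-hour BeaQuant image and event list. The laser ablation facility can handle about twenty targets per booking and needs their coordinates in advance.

A list taken straight from the image may send the laser into empty bubbles, which can produce weak hotspots in sections thicker than about 100 µm.

1. Plot every candidate's counts in 25 equal intervals spanning the entire run, because neither spectra nor moving the section reliably reveals air pockets.
2. Set aside spots that grow for hours and then plateau, since pockets behave this way.
3. Set aside fading spots, which suggest dust or electronic discharges.
4. Submit steady spots, because uranium's activity stays constant. Mark those with few counts as unresolved, since noise can hide trends.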